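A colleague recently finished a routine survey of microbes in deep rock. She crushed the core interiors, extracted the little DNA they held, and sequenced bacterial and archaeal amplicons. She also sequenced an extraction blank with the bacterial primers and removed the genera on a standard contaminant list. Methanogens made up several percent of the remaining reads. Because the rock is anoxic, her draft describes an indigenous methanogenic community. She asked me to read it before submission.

My review was that nothing in this workflow had tested where the methanogens came from. Archaea, methanogens included, can appear in extraction blanks. Her list rested mostly on surveys of bacteria, and her blank was amplified with bacteria-specific primers, so both safeguards shared one blind spot. Anoxic conditions show only that residence is plausible.

I recommended sequencing the stored blank with her archaeal primers, even if the gel looks empty, together with drilling fluid, field and no-template controls. She should then look up each exact methanogen variant in the unfiltered data and compare its counts and prevalence across cores and controls. A match in laboratory blanks suggests laboratory contamination, unless a sample rich in that variant spilled over. A match confined to field controls suggests entry during sampling. Repeated detection in cores, with none in controls, supports the phrase "probable residents."

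The organisms may well be real inhabitants. Until those controls exist, however, the draft should give their share of filtered reads and state that their origin is unresolved because contamination could not be excluded.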